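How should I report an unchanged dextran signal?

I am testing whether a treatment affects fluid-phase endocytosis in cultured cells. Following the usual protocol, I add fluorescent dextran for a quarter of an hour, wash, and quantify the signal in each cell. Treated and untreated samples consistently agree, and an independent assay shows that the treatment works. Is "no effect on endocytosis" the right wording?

Repeat with roughly 60 seconds of labelling, and test efflux, before choosing that wording. So far you have shown unchanged net accumulation. Fluid can leave again within minutes, and a treatment that hinders both arrival and departure can produce a perfectly reproducible null.

Use 1–2 mg/mL dextran and equal total treatment times. In parallel, fill untreated cells for two hours, rinse, and track the fraction remaining with and without treatment, especially during the first five minutes. Rates have been characterized in few systems, so shorten the pulse further if control uptake is already levelling off.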